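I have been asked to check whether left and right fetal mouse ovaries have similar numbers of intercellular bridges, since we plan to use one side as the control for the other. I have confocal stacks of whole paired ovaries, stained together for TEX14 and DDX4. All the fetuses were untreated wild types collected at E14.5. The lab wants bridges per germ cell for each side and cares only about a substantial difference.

TEX14 counts mislead when samples differ in bridge maturity. At E12.5, only about half of bridges carry it, so a comparison with older ovaries needs RacGAP for counting. My samples, though, are wild-type pairs at E14.5, when roughly nine bridges in ten are labeled, and both sides share the same age. The small shortfall should not create a substantial difference.

I will use the existing stain, count TEX14 rings joining germ cells, and divide by germ cells in the same volume. Then I will compare sides within each fetus and report TEX14-positive bridges per cell.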